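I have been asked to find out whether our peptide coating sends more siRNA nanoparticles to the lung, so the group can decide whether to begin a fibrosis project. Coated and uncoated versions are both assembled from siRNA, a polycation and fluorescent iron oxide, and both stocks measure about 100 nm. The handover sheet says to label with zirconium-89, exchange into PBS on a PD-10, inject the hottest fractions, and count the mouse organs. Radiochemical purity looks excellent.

Above all, I need to put each pool through a sterile 0.22 µm PVDF filter before drawing doses. Desalting into PBS can itself clump these complexes into micron-sized pieces, and their capture in lung capillaries would look like successful targeting. Neither stock size nor radiochemical purity would warn me.

I'll practice with nonradioactive zirconium, sizing both versions after labeling, the column and the filter. I want one population, comfortably smaller than the pores, with a polydispersity index under about 0.3. On agarose, free siRNA should show only when I add heparin.

I'll budget for losing about a fifth on the membrane, but the two versions may differ. Each filtrate therefore gets its own activity count and fluorescence reading against standards of the same particles. My injection volume is dose per kilogram × mouse mass ÷ filtrate concentration, provided that volume is allowed and gives enough counts.

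The size benefit is better established than the effect on lung uptake, so I'll report final sizes beside the organ data before crediting the peptide.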